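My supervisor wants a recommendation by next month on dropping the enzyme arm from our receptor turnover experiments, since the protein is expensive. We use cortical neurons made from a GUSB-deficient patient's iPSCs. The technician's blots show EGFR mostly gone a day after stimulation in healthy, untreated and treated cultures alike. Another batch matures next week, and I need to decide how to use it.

If I called the enzyme ineffective today, I would be judging it on a readout that had nothing to rescue. These neurons might still be failing to degrade cargo that enters another way. The coxsackievirus and adenovirus receptor, CAR, is my best candidate, because it uses lipid rafts and its degradation can stall in this disease and resume with enzyme.

So I'll keep all three arms and measure both receptors next week. Switching to cheaper progenitors could hide the defect altogether.

For CAR, I'll bind recombinant canine adenovirus type 2 fiber knob at 200 ng/mL for 15 minutes at 4°C, change to ligand-free medium at 37°C, and harvest at 0, 30 and 120 minutes. Healthy neurons must show obvious loss, or I'll revise the conditions. I'll divide each CAR/actin ratio by its time-zero ratio and multiply by 100.

Retention in patient cells that disappears with treatment would justify the expense. I shouldn't assume that outcome, given how sparse the evidence is. If both receptors behave normally, my recommendation will cover those two only.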